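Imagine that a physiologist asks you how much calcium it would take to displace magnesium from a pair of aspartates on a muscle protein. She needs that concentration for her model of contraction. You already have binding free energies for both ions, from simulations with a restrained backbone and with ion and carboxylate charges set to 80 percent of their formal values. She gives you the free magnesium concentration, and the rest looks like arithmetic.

That arithmetic puts your free energy difference in an exponent. Equal occupancy requires [Ca²⁺] = [Mg²⁺] exp[(ΔG°Ca − ΔG°Mg)/RT]. Scaling both systems by 0.8 can underbind calcium while treating magnesium reasonably, falsely favoring magnesium by around 3 kJ/mol at one carboxylate. An error that size triples her concentration. You cannot simply subtract it twice for two aspartates, because it need not add.

So calibrate the ions separately. First, run each with acetate in well-tempered metadynamics. Bias the ion's distance to the carboxyl carbon and its water coordination number, since water leaves slowly. Tune the switching radius to count six waters around bulk magnesium and seven around calcium.

Second, calculate ΔG° = −RT ln(Pb/Pu) − RT ln(Vu/1.661 nm³) + RT ln(γion·γsite/γcomplex). Here Pb and Pu are reweighted bound and unbound populations, and Vu is the accessible unbound volume. For charge z at low ionic strength I, use log₁₀γ ≈ −0.52z²√I.

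Third, vary the bound cutoff around 0.4 nm, because experiments may count solvent-shared pairs that this excludes.

Fourth, and most important, give each ion its own factor. Begin with 0.80 for magnesium and 0.85 for calcium, and adjust until acetate binding lies within the experimental range. Scale the partner too, preserve neutrality, and confirm ion–oxygen distances near 0.21 and 0.23 nm, respectively.

Fifth, rerun the protein, biasing the distances to both carboxyl carbons. Credit the site with a preference only when it clearly exceeds acetate's.

Sixth, repeat with another backbone conformation, since a slightly wider site can weaken magnesium binding by a few kJ/mol.

Now calculate her concentration, and give it as a range. The acetate measurements are broad, and 0.85 has not been validated on proteins, so a competition titration would be a useful check. If you change the water model or ion parameters, calibrate again.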